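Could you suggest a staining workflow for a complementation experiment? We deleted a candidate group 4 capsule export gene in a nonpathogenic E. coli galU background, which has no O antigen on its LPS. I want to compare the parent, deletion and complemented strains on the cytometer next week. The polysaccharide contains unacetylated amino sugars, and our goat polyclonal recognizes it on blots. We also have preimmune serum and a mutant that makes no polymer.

Put the cells into dilute formalin before you wash or stain them. Otherwise even the parent may give a feeble, fluctuating signal, obscuring both the defect and its rescue. Keeping cells alive to spare the amino sugars is tempting, but polyclonal binding can tolerate fixation, and formaldehyde probably anchors loose capsule through those sugars. A final fix alone will not help.

1. Collect cells at OD600 0.5 with a single gentle spin.
2. Suspend at 2 × 10^7 cells/mL in PBS plus 0.5% formalin, without BSA, Tris or glycine. Rotate overnight at room temperature.
3. Wash, then give titrated antiserum an hour at 4°C.
4. Wash with PBS containing 1% BSA, and give fluorescent secondary an hour on ice.
5. Wash, post-fix in 4% formalin for 20 minutes on ice, and record mean fluorescence above the secondary-only control.

Evidence beyond one polymer is lacking, so first confirm improvement over live staining in split parent cultures, using both negative controls. Because an export mutant may retain periplasmic polymer, also verify that fixed cells exclude an antibody to a periplasmic protein.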